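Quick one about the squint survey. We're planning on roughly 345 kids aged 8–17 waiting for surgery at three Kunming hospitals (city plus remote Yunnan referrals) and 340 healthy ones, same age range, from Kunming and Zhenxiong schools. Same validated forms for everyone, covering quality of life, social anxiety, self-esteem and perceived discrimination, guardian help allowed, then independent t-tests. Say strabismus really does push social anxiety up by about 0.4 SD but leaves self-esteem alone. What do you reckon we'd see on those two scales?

I'll start with the precision. With 345 and 340 children, the standard error of the difference is about 0.076 SD, so a true 0.4 SD shift is over five standard errors and would very rarely be missed.

If I imagine getting the wrong answer despite complete, valid forms, I first trace it back to who helped fill them in. Guardians are more likely to be present in hospital than at school, and children may admit less distress beside a parent. But if an extra third of patients received help, and that shifted their answers by 0.2 SD, the group difference would move by only about 0.07 SD. Those are rough guesses, but it would take around 0.25 SD to put the anxiety finding in serious doubt.

I also wonder about background, since rural residence and family circumstances can affect both scales. Both groups include city and more remote children of the same age range, though. Even a 20 percentage point imbalance in a factor worth 0.3 SD would contribute only 0.06 SD. That could nudge self-esteem away from zero, but would usually fall short of the roughly 0.15 SD needed for significance. I'd record residence and guardian help, without expecting either to overturn the result.

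So I reckon you'd see clearly higher social anxiety in the strabismus group, by about 0.4 SD, with a 95% interval of roughly 0.25 to 0.55 and probably p below 0.001. Self-esteem should show a small, most likely nonsignificant difference, with an interval extending about 0.15 SD either side of the estimate.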